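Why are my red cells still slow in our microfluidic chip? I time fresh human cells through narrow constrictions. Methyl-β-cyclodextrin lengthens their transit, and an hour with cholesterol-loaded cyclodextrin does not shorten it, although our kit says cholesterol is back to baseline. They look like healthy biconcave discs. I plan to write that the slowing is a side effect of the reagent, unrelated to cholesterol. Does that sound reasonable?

**Best answer:** You cannot say that yet. Red cells can regain all their cholesterol without rebuilding the cholesterol-rich domains around their edge, and such cells can remain hard to push through small openings. Your kit would pass them, and the disc shape survives domain loss too.

Look at live untreated, depleted and reloaded cells from the same draw:

1. Incubate them with 0.55 µM mCherry-D4, a non-lytic cholesterol probe, for 25 minutes at 20 °C, and wash gently. Avoid filipin, which distorts the cells.
2. Allow four minutes of attachment to poly-L-lysine, change the medium, allow four minutes of spreading, and take confocal images immediately.
3. Count edge and central domains separately on each cell face, confirming positions on unspread cells.

Call the rescue complete only when both the count and the share at the edge fall within your untreated range. Otherwise, write that content recovered but organization did not, which leaves cholesterol as a possible explanation.

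The evidence is limited and comes from filters at room temperature, so image every preparation that you run through the chip.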